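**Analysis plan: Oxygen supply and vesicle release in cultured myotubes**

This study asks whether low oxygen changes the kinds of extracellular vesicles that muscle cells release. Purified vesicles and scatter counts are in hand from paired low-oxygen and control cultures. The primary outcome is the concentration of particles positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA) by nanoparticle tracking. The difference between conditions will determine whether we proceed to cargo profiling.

All dual-labeled samples will receive MitoLite first and ConA about an hour later, with readings at two hours. Distinct targets do not make simultaneous addition safe: it can leave MitoLite barely detectable in both conditions and conceal an oxygen effect.

Because this interval is provisional, we will calculate retention for each channel and condition:

Retention = (fluorescent/scatter concentration, dual stain) ÷ (fluorescent/scatter concentration, matched single stain).

Losses beyond replicate variation will prompt repeat staining with a longer delay or less ConA. Conditions will be compared only after this check, with retention reported alongside.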